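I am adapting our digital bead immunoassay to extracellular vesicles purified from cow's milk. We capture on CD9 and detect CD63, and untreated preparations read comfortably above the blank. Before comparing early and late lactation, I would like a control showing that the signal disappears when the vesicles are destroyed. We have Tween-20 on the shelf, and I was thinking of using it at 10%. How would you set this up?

Your signal arises whenever one object carries both CD9 and CD63, and a membrane scrap qualifies. Tween-20 can therefore raise the reading, nearly tripling it at 15%, probably by multiplying such scraps. Use extended sonication instead.

Sonicate a cooled, detergent-free aliquot for about 20 minutes, then assay it beside equal untreated input and a blank. Calculate (treated − blank)/(untreated − blank), which should approach zero. Evidence is limited and may not transfer to milk or your antibodies, so first try 0, 5, 10, 20 and 30 minutes. Keep the shortest time that levels off near the blank.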